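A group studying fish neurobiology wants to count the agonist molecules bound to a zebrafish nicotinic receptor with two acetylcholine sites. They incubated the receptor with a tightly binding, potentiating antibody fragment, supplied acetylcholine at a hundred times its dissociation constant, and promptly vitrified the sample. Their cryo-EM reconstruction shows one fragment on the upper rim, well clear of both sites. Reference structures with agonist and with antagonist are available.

Ligand density reflects the fraction of particles occupied at freezing. The usual estimate, θ = L/(L + Kd) for agonist concentration L, gives 99%, but assumes equilibrium.

Agonist enters while the pocket's lid is open. A potentiator favors the agonist-bound shape, in which the lid is shut, and can apparently impose that shape by tilting a subunit it touches far from the pocket. If a fraction f of those pockets closes before agonist arrives and stays closed until freezing, then

θ ≈ (1 − f) × L/(L + Kd).

With f near one, saturation leaves a whole site empty. Since f depends on what arrived first and which subunit was touched, the procedure follows.

1. Prepare matched agonist-first and fragment-first samples, recording incubation times. The former should be fully occupied.
2. List every contacted subunit, however slight the contact, and trace which pocket's lid it carries. Predict those pockets to be closed but empty in the fragment-first sample.
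3. Refine without symmetry, since averaging mixes sites. Contour for strong agonist density at the uncontacted pocket, then examine the contacted one at that level. Require comparable side-chain detail, and import no template ligands.
4. Measure tilt and lid closure against both references, ideally obtained with a silent binder. These describe conformation and cannot establish occupancy.
5. Compare orders. A vacancy only with fragment first supports kinetic exclusion. A vacancy in both calls for examining competition, negative cooperativity or poor local resolution.
6. Measure fragment affinity with and without agonist, and current decay on washout. Tighter binding with agonist shows coupling without guaranteeing occupancy, and a remote potentiator need not slow washout.

This mechanism rests on little evidence, without measured entry rates, and absent density still allows low occupancy. Step 5 tests it for this receptor. Expect f to shrink with silent or rapidly dissociating binders, or incubation to equilibrium.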